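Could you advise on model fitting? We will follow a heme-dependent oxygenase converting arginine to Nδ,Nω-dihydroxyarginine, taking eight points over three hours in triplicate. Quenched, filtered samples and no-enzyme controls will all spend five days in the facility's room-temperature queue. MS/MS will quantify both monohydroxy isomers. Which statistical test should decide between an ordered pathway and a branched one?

Either model assumes that the vials preserve the moment of quenching, yet yours will wait much longer than they react. Ordinary chemistry continues through such a wait, draining delicate species into sturdier ones. Metabolite surveys can even report a rise in the cofactor NADP when it has fallen, probably because its forms decay and interconvert during extraction and storage, despite matched handling.

Your delicate species is the final product. If it loses the hydroxyl installed first, it leaves exactly the isomer that a second branch predicts. A sound test could then favor the wrong model. Your controls won't warn you, since they never contain that product.

Dihydroxyarginine probably does revert to monohydroxyarginine without enzyme, although how much goes within hours is uncertain. Arrange prompt injections with a fixed delay, and fit only those data. Keep the same filtrates at room temperature with an internal standard, and measure again after several hours, one day and seven days. If an isomer gains as the dihydroxy product declines, put a breakdown step in both models before comparing them, remembering that its rate may differ before quenching. Confirm the favored order by offering each monohydroxy isomer to the enzyme as substrate.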